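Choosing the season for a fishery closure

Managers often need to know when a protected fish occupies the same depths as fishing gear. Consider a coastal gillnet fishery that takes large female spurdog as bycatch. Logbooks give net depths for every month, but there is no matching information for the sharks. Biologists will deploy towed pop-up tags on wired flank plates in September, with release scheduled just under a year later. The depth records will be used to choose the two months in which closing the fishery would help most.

Place the leading attachment wire through the cartilage at the base of the first dorsal spine. The choice of closure depends on this, because every season must be observed before the months can be ranked. The tempting site, behind the spine, offers only thin muscle. Wires move slowly through it, probably under drag, and tags tend to be lost a little after the half-year mark. September deployments would then end around March or April, leaving any summer peak in overlap unseen.

Preparation begins with dissection of a dead specimen of comparable length. The correct needle depth has not been defined, so the operator must identify the cartilage and a safe route above the vertebral column. Assemble plastic plates measuring about 45 × 10 × 2 mm, pads of 3 mm silicone, stainless steel wire of 0.8 mm and a harness of 1 mm braided nylon.

On the live animal, align the front hole of each padded plate with the spine's base, one plate per side. Push a hollow needle across where the spine originates, feeling for the firmness of cartilage and avoiding the hard spine itself. A second needle follows a parallel course through the muscle, one hole spacing to the rear. Draw both wires through and fix the plates. The harness should let the tag ride clear of the fin while remaining short enough to limit entanglement.

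Before analysis, sort premature endings by cause and retrieve tags where feasible. Plates and harness on an early floater indicate pull-through, and recaptured fish show whether wires have moved. These checks matter because experience with the anchor is sparse and confined to large pregnant females followed for up to a year.

Finally, using only records from living, tagged sharks, calculate each animal's monthly share of time at net depths. Compare the monthly averages alongside fishing effort, and mark months without coverage as unknown.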